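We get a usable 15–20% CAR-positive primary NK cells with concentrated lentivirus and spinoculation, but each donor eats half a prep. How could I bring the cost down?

I'd transduce fewer cells and expand them afterwards, while testing a baboon envelope (BaEV) if you currently use VSV-G. The first saves virus immediately, and the second tackles the poor entry that makes NK cells so expensive.

In order of effort, I would try these:

1. Scale down the transduction. Activate for four to seven days, transduce 0.5 to 1 million cells in a small volume, then expand for 10 to 14 days with irradiated K562 feeders expressing membrane-bound IL-21 and 100 to 200 IU/ml IL-2. Feeder-free medium with IL-2 and IL-15 also works, with less expansion.
2. Find the lowest useful dose. Run twofold dilutions down to an eighth of your current amount. NK transduction often plateaus, so you may lose only a few percentage points.
3. Improve uptake. Compare Vectofusin-1 at 10 µg/ml with RetroNectin-coated plates, keeping your spin. With VSV-G, also try BX795 at about 2 to 6 µM during transduction to dampen antiviral sensing, then wash it out and check viability.
4. Change the envelope. BaEV uses receptors that are abundant on activated NK cells and often gives much higher transduction with less virus. However, the R-less version fuses producer cells and can lower yields, so allow time to optimise production.
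5. Enrich the positives. If you need purity, magnetic selection through a CAR tag or surface marker lets you accept a lower starting percentage.

Test dose and enhancers together in 96-well plates, using about 100,000 cells per well from two or three donors. Read CAR expression at day seven or later, because early staining can reflect carried-over protein. Judge each condition by viable CAR-positive cells per microlitre of virus, and confirm that the winner still kills targets.

If costs remain high, RD114-pseudotyped gammaretrovirus from a stable producer line is a well-established option for repeated use of one CAR. For assays lasting only a few days, mRNA electroporation avoids virus altogether.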